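A coat of membrane can surround hepatitis E virus even when the protein that normally arranges the wrapping is missing. Antibodies cannot touch the shell beneath, so positive serum tests negative until detergent removes the coat.

Now picture infected catheter pieces under a mouse's skin. Tissue plugs the tubes, probably keeping antibiotic out, and a good drug can look useless unless the pieces are split beforehand. In both, failure to arrive passes for failure to act.

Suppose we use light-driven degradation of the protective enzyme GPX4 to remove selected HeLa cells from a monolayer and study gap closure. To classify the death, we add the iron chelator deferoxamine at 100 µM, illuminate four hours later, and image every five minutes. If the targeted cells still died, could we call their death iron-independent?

Here too, something added outside must work behind a barrier, and exclusion would resemble inactivity. Deferoxamine is our antibody or antibiotic, and the cell membrane, which it crosses poorly, is our coat or plug. The relevant iron is probably inside, so we could wrongly dismiss it.

With this rapid trigger, deferoxamine can spare neighbors while targeted cells die, even after hours of pretreatment. Labs differ on this, so check. We cannot strip a living cell's membrane, so we change chelators. Alongside deferoxamine, run membrane-permeable 2,2′-bipyridyl at 100 µM, starting 30–60 minutes before illumination, and score targets and neighbors separately. Rescue of the targets would support iron dependence.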